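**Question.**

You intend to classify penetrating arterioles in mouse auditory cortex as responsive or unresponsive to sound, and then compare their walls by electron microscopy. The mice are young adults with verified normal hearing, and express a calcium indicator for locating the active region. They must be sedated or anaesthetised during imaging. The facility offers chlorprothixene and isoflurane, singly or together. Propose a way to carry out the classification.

**Model answer.** Deafness could make vessels seem unresponsive, but hearing has been verified.

The harder problem is that each vessel is labelled by what it does in a drugged animal. An agent given to quieten the animal may also prevent the final step of a response while leaving earlier steps intact. Evidence that the stimulus arrived then says little about whether the tissue could react.

Here a bright calcium map would show that sound reached the cortex, and make motionless arterioles look like true non-responders. Capable vessels would be misfiled, and the microscopy would compare meaningless categories.

Chlorprothixene can do just this, nearly abolishing dilation while wide-field calcium responses appear normal, possibly by blocking alpha-1 adrenergic receptors on smooth muscle. The evidence is limited and laboratories disagree, so the preparation must be validated locally.

I would induce briefly with isoflurane and maintain about 1%, omitting chlorprothixene even as premedication, since its effect may persist in combination. At this dose dilation is later than in awake mice, but as large or larger. I would stay below about 1.5%, beyond which blunting is reported. Once diameters were stable, I would interleave silent trials with 2 seconds of 80 dB white noise, setting the peak window from anaesthetised pilot traces. Before calling any vessel unresponsive, I would require others in that mouse to dilate clearly beyond their silent-trial fluctuations.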